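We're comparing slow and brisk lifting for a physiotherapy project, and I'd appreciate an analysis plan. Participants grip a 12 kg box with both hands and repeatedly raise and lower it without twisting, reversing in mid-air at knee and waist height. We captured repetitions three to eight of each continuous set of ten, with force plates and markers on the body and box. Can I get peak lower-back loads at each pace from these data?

Yes, and you can calculate the hand forces in the ordinary way. The deciding detail is that your box reverses in mid-air, so nothing except the hands supports it during the captured repetitions.

Trouble comes when a box leaves or lands on a surface and its weight passes over gradually. Mass-based forces then misrepresent the outer quarters of handling, often putting spinal peaks too near pickup or placement and up to about a quarter too high. Averaging can disguise this, so those tasks call for handle measurements or a look at the largest pelvis residual. Your recordings contain no such transfer.

Differentiate the smoothed box position twice to get its acceleration, a. Load each hand with F = −(m/2)(a − g), taking m as 12 kg and g as the gravity vector. Keep the acceleration term, since it changes with pace. Run inverse dynamics, estimate L5/S1 force, and compare each repetition's maximum, including any at the reversals.

Because accuracy has varied between laboratories, verify your model as usual. Peak and root-mean-square vertical pelvis residuals should each fall below 5% of the matching measure of net external force.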